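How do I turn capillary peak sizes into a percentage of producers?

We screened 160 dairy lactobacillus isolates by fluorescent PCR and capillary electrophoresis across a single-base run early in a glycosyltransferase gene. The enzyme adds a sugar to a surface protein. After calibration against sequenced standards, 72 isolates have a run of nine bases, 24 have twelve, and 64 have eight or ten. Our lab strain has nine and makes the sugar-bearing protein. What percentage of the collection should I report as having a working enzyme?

Report a predicted 45% to 60% for now. Counting every in-frame allele gives 60%, but that assumes the twelve-base allele works. The run is translated, so three extra bases put an extra amino acid into the enzyme. Even one more glycine in a glycine run can abolish detectable activity.

Keep reading frame and function in separate columns, and proceed as follows.

1. Take nine as your reference because it has demonstrated activity. Calculate d = n − 9 for each length n.
2. Where d is zero, predict ON, provided the gene is otherwise identical. Peak sizes cannot establish that, so check by sequencing.
3. Where d is not divisible by three, predict OFF. A very late frameshift might spare the enzyme, but your run is early.
4. Where d is a nonzero multiple of three, enter "in frame, function unresolved". Keep these 24 isolates out of the ON count, and leave them missing in any binary column.
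5. Report A/N to (A + U)/N, where A is the ON count, U the unresolved count and N the total. You have 72/160 to 96/160.
6. Assay the modification in several independent twelve-base isolates alongside active and frameshifted controls, rechecking run length in the cultures you assay. Call twelve ON if the product is consistently present and OFF if it is consistently undetectable.

Before accepting a negative, confirm that the surface protein is present, since its expression may switch independently. Use denatured samples or mass spectrometry, because neighbouring sugars can hide antibody targets on intact cells. If isolates with the same allele disagree, examine other pathway genes.

The evidence for this sensitivity comes from one enzyme, and how widely it applies is unknown. Your twelve-base allele may work perfectly well, and the assay will tell you.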